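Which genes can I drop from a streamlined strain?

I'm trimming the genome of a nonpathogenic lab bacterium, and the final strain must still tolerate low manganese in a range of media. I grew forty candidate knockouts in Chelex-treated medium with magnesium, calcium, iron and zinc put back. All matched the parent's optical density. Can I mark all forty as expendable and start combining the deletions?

Best answer: Not yet. Iron at only 1 µM can hide a knockout's manganese sensitivity, so you might delete something you need. Evidence for this is limited, so check your strains. Preculture and retest without manganese, iron or zinc, adding each back separately at 1 µM, and all together. Before the plateau, divide blank-corrected knockout density by parent density. Retain genes whose knockouts lag in the base and recover with manganese, even if iron also rescues them. Confirm specificity by checking whether importer loss worsens the defect, relative to the parent lacking manganese importers.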